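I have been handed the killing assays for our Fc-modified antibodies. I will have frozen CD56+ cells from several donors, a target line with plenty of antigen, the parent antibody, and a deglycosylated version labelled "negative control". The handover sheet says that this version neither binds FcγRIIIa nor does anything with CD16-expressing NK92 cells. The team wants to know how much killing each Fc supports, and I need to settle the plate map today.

That label was earned in less sensitive assays. With donor cells, I could see a curve some 200-fold to the right of the parent's, reaching around 40% of its lysis at 1 µg/ml. If I subtracted that, I would erase real activity.

So I will treat this tube as a weak antibody and give it the parent's whole dilution series in every donor. My zero will be effectors plus targets with no antibody. Those rough figures may not transfer to our molecule, so I will call it inactive only where my own wells match that zero.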